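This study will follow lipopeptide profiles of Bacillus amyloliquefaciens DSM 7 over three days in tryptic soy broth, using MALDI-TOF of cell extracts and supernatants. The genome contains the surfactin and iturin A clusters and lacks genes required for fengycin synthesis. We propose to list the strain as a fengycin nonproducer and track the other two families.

Genome-based annotation misleads when a cluster's presence is taken as proof of a product, since some reference strains have the genes and show nothing. Such claims need chemical evidence from the strain, with absence judged in the appropriate fraction beside a confirmed producer. Our fengycin prediction rests on missing genes, without which the compound cannot be assembled, and DSM 7 accordingly shows none. Its surfactin and iturin A production is chemically established. We will therefore track those two families and list fengycin as not produced, without adding a fengycin control.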